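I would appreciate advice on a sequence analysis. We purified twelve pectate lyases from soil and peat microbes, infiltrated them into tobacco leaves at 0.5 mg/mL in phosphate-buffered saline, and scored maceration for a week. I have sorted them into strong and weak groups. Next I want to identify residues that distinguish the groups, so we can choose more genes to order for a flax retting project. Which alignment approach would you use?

Verify the groups before aligning them. A capable lyase can barely mark a leaf at the wrong pH, so your distinguishing residues might only predict compatibility with that saline. Phosphate also precipitates the calcium these enzymes need.

Map all twelve across pH 3.8 to 10, using overlapping 50 mM acetate, MES, Tris and glycine buffers. Mix 10 µL of desalted protein with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride, and compare blank-corrected slopes at 235 nm.

Dialyze every protein to its best pH, or the closest one where it remains stable. Spin, confirm activity, and adjust to 0.5 mg/mL with equal calcium. Reinfiltrate each next to its own dialysate, which reveals any injury from the buffer. Reassign your groups from softening at five hours and daily thereafter.

Support for this rests on sparse, mostly visual observations, so include a shared buffer to see which labels really change. If your retting bath has a fixed pH, also compare the enzymes on flax at that pH before ordering genes.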